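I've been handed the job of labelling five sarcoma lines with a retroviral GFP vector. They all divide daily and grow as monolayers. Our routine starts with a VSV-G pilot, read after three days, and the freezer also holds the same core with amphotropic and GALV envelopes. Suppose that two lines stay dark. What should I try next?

One measurement would be defining each sample's full capacity. If that ceiling falls independently, judgements based on it go wrong. With topoisomerase drugs, scaling to each enzyme's own collapsed maximum can make a resistant variant look sensitive.

My ceiling is VSV-G. Trusting it could make me abandon usable lines, or overrate anything divided by it.

With vesicular stomatitis virus cores, VSV-G-resistant lines can admit other glycoproteins efficiently, probably because the block concerns only its entry. I can only suspect the same of my vector, so I'll try both other envelopes, with envelope-free controls and a susceptible line alongside. Reproducible transduction by either would show that the core works. I'll keep such lines, score each envelope separately, and mark any complete failures as unresolved.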